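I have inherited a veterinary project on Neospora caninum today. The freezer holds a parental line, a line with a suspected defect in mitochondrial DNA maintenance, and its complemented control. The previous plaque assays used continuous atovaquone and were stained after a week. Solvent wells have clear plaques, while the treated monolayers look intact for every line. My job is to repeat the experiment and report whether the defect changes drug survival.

What does an intact monolayer actually tell me? It says that nothing grew enough to make a hole in a week. Toxoplasma with faulty mitochondrial DNA repair can stay alive in atovaquone while growing too slowly to meet that deadline. The evidence for this is narrow and may not carry over to Neospora, but I can look for myself.

I am tempted to shorten the treatment to get some plaques. That would tell me about recovery after washout, though, and I was asked about survival under drug. I need to wait longer with the drug present.

I will put about 500 tachyzoites into each well of confluent fibroblasts and give them 4–5 hours to invade. Then I will remove the medium and free parasites and add several drug concentrations or matched solvent, which will stay until fixation. Solvent wells get their own plates so that I can fix them while they are countable.

Spare treated plates matter most, because they will set my endpoint while the scoring plates sit still. On days 5 and 7, I will search them at high power for healthy vacuole clusters, then follow any clusters until they become plaques. I will pencil in day 12 and fix all lines together. An extra treated set, fixed on day 5, will catch the fast growth that suggests resistance.

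After methanol and crystal violet, I will count even tiny plaques under the stereomicroscope. Each line's percent survival is 100 × treated count / solvent count, with both fixation dates recorded.

If plaques come only late, I will suspect tolerance and retest survivors from an unfixed well. High survival and an unchanged lag would point to a population-wide trait. I also want unrelated drugs on the same schedule, and the complemented line, although lingering DNA damage may limit rescue. Even then, I cannot separate slow division from dormancy followed by regrowth as the drug decays.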